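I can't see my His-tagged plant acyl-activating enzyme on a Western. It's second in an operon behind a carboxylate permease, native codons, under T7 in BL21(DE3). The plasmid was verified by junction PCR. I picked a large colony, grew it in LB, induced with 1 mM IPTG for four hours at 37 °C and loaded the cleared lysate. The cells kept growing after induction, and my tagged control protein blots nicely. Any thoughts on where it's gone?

I suspect it was never made, because you picked a clone that has lost expression. Leaky T7 expression of a permease is often toxic, so large colonies tend to be escapees, and full induction should have slowed growth markedly. Inclusion bodies are a close second, since you only loaded the soluble fraction.

First blot whole cells, cleared lysate and pellet dissolved in 8 M urea, at equal cell equivalents. Also send plasmid from that culture for whole-plasmid sequencing, since junction PCR misses point mutations and an out-of-frame tag. Then work through these:

1. If there's no signal anywhere, suspect an escapee. Even a perfect plasmid doesn't exclude this, because the host can lose T7 polymerase activity. Retransform verified plasmid, plate with 1% glucose and test three or four small or typical colonies straight away. C43(DE3), Lemo21(DE3) or a pLysS strain should tolerate the permease better. If you use ampicillin, switch to carbenicillin and wash the starter to limit plasmid loss.
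2. If it's in the pellet, it's misfolding, as plant enzymes often do at 37 °C. Induce at OD600 0.6 with 0.1 mM IPTG and leave overnight at 18 °C. An MBP or SUMO fusion is the next step.
3. If fresh clones slow on induction but still give nothing, suspect translation. The second gene needs its own ribosome binding site, about five to nine bases before the start codon. Rosetta 2(DE3) is a quick test for rare codons, with a codon-optimised gene as the lasting fix. Remove any predicted plastid transit peptide too, since these often spoil expression and folding.

Alongside this, I'd clone the enzyme alone. If it expresses, the trouble is the permease or the operon layout, and you can put the permease on a separate low-copy plasmid under a weak, tightly controlled promoter, since you need very little transporter. If the enzyme alone is also invisible, move the tag to the other end and check the lysate for activity.

If each gene is tolerated alone but the pair keeps giving mutants, they may be trapping CoA as a dead-end thioester even uninduced, particularly if your enzyme accepts the benzoate derivatives present in yeast extract. Check whether intact clones are easier to recover on defined medium, and add an enzyme that consumes the thioester to the same plasmid. Even a slow one may free enough CoA.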